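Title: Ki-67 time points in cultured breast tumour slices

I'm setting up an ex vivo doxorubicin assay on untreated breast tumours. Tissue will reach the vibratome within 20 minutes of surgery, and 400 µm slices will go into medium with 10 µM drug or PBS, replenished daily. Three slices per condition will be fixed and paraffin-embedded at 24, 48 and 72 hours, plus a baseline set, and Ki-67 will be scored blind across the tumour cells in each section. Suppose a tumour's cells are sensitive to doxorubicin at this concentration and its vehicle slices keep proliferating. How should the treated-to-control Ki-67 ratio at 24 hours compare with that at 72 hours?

Let's put two clocks side by side, starting with delivery. The centre of a slice is 200 µm from either face. Unbound drug would diffuse that far in minutes, but doxorubicin binds DNA heavily, stretching this to roughly hours or a day in cellular regions. Could the drug run out? Assuming 1 mL of medium, we supply 10 nmol daily to roughly 10 µL of tissue. Even fiftyfold accumulation would consume only about half, so depletion shouldn't prevent a response, although the core may lag.

Our second clock is the marker. Doxorubicin can halt DNA synthesis within hours, but Ki-67 marks cells throughout the cycle, including those newly arrested in S or G2. To lower the positive fraction, cells must leave the cycle and clear the protein, or die preferentially. With cycles lasting roughly one to several days, much of that happens after our first sample.

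Could the controls decline enough to erase the difference? A 200 µm diffusion distance is near the limit for oxygen, so their cores may slow. However, they would need to lose Ki-67 about as fast as the treated slices, which is unlikely given that they keep proliferating.

We should therefore expect a higher treated-to-control ratio at 24 hours, probably near one or modestly reduced, and a clearly lower ratio at 72 hours. The later point is the better sensitivity readout, and little change at 24 hours would not indicate resistance.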